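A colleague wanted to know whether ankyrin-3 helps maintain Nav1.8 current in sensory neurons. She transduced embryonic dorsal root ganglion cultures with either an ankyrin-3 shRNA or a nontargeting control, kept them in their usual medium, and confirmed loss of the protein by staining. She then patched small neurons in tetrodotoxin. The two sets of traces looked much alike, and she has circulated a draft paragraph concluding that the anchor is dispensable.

The conclusion goes beyond the experiment, which examined only resting neurons. Like peptide displacement, ankyrin-3 knockdown lowers sodium conductance when cells are sensitized and has little visible effect otherwise. The likely reason is that ankyrin retains the additional channels delivered under protein kinase A signaling. Similar resting traces are therefore expected even with excellent knockdown.

She should cross both constructs with stimulation or vehicle, assigning most cells to stimulation. Once knockdown is established, she should expose each stimulated coverslip to 250 µM 8-Br-cAMP for 30 minutes at 37°C and record straight away. Staggered starts will keep fading sensitization from biasing either group.

For each cell, conductance is peak current density divided by the difference between test and reversal potentials. The first check is that stimulation raises conductance with the nontargeting construct. The deciding comparison is then stimulated knockdown against stimulated control, adjusted for culture. Because the evidence for this dependence is narrow, her vehicle groups are a useful test of it. For now, the draft should say only that no change was detected at rest.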